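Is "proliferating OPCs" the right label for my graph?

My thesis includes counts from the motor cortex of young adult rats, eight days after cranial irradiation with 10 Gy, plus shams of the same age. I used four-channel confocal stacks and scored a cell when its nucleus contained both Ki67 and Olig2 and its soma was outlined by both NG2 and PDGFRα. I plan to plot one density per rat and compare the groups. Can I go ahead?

Yes, that label fits your scoring rule.

The wording would be doubtful if you had selected cells using only NG2 and Ki67. Around a week after this dose, young adult rats have something like eight times the usual number of dividing microglia. Those cells can stain for NG2 and keep an elaborate arbor, even where there is no lesion. Shape and distance from vessels would not distinguish them from OPCs, and you would need an Iba1 co-stain to remove them.

You required nuclear Olig2 and somatic PDGFRα in every cell, though, and microglia do not meet that definition. There is no reason to add a stain or adjust your numbers.

Sum the qualifying cells for each rat, divide by the volume you sampled, and plot cells per cubic millimeter. Show the group difference or fold change with its uncertainty, and put the markers, region, age and interval in the legend. Keep your conclusion to proliferation, since Ki67 cannot tell you whether the daughter cells survive or mature.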